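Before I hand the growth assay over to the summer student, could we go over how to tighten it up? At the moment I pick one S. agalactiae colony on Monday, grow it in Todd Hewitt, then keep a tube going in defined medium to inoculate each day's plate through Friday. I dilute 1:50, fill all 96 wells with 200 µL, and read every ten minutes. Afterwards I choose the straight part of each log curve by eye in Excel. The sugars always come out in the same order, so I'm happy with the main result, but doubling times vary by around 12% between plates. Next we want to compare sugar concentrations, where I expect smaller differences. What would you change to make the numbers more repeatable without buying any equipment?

I would first replace the tube you keep going all week, then automate the curve fitting. Friday's inoculum differs from Tuesday's in physiological state and possibly genotype, because defined medium can enrich mutants of the fatty acid synthesis repressor FabT within one to three overnights. Choosing the slope by eye adds variation that will grow with a second person.

- Start every run afresh. Streak from the freezer weekly and grow three separate colonies overnight in Todd Hewitt for each run, keeping the timing fixed. Dilute into fresh Todd Hewitt and grow to an OD600 of about 0.4.
- Inoculate to a fixed OD600, around 0.05, because a 1:50 dilution passes on differences in density. Wash twice in sugar-free defined medium first, since carryover will distort your lowest concentrations.
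- Use the inner 60 wells and fill the rim with sterile medium to limit evaporation and provide blanks. Randomize positions between runs, with three or four wells per condition.
- Fit by script. Subtract the blank, skip the first one or two doublings, and regress ln(OD) against time over a fixed range, after checking that it is straight on your reader. Doubling time is ln(2) divided by the slope. If no steady slope appears, add a same-day preculture of two or three doublings in defined medium.
- Keep conditions constant, with one batch of medium stored cold and dark, a prewarmed plate and reader, and the same lid and shaking settings.
- Put every concentration, a no-sugar control and a standard glucose reference on each plate. Run at least four independent days and analyze the daily means with day as a block, so that shared plate effects cancel.

Before the handover, refit your old curves with the script and plot doubling time against weekday. Reduced scatter implicates the fitting, while a trend through the week implicates the passaged tube. Your strain and recipe may not select fabT mutants, so Sanger sequence the gene from a pellet of Friday's tube and look for changed or mixed peaks against your stock. Then have the student run the reference on three days to see how much variation remains, and confirm the sugar order once.

Pilot a wide concentration range and record maximum OD too. Sugar often changes yield well before it changes rate, and the lowest concentrations may run out inside your fitting window. Check fabT in the inoculum and endpoint cultures as well, since selection can also occur in the plate.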